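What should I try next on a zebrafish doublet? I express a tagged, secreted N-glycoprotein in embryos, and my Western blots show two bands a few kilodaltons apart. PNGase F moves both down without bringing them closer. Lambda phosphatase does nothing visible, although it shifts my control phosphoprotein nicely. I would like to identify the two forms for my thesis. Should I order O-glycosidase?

First give one aliquot both enzymes you already own. A doublet can withstand each separately and still merge when phosphatase follows PNGase F. Glycans might hide the shift, or glycans or folding might protect the phosphate. Your control shows enzyme activity but excludes neither possibility. How often this happens is unknown, so test your own sample.

Denature some lysate with protease inhibitors present and phosphatase inhibitors absent, then add nonionic detergent to counter the SDS. Make four tubes: no enzyme, phosphatase, PNGase F, and PNGase F followed by phosphatase. Match the buffers, manganese and incubations throughout.

Run them together, and **compare the gap after PNGase F with the gap after both enzymes**. If it closes, phosphorylation probably separates your forms. The remaining band should hold roughly the signal of both, since degradation can imitate merging, and inactivated phosphatase should leave two bands.

If complete double digestion leaves the pair intact, O-glycans, cleavage and alternative initiation deserve attention, though resistant phosphate is still possible. For now, phosphorylation remains an open question.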